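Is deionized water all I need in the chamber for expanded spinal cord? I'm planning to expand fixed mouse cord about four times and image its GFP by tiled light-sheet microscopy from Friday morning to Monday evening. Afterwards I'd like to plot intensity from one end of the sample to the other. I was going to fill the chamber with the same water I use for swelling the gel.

Your plot could end up showing a slope that comes from the scanning order. In plain water, GFP in expanded mouse cord fades over a run like this, so Monday's tiles will be dimmer than Friday's even where expression is equal.

Add EDTP, also known as Quadrol, at 1% by weight. For a 500 g batch, that is 5 g of EDTP and 495 g of deionized water. Use it for the swelling steps as well as the chamber. You get noticeably less fading, and the signal looks constant across three to four days. Why it works isn't known, but it is the default choice for GFP in this preparation.

Don't assume the gel will still reach exactly four times its size. Measure the tissue and its expansion in the supplemented water, and check the refractive index while you are there. You can still bleach the sample, so go easy on the laser.

Make enough for every water change plus the chamber, and run your weekend scan in that.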